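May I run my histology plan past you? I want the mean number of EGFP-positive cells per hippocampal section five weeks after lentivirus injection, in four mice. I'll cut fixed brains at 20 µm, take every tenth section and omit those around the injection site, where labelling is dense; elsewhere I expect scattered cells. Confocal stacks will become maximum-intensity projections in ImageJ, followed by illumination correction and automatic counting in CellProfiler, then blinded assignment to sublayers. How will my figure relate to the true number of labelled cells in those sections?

Let's size up merging first. Suppose, roughly, we have 50 labelled somata, each 10 µm across, in 0.2 mm² of cell layer. Our 20 µm section is only about two cells deep. With random placement, about 8% have a neighbour within one diameter in projection, costing about 4% of the count if every such pair merges. We would need several times that density, or tight clusters, for serious losses, and we have omitted the crowded sections.

Next we set missed dim cells against processes counted as cells. Dendrites are roughly 1 to 2 µm wide, so size and shape filters should reject most. Illumination correction helps us retain faint somata, and hand-counting a few original stacks will check both errors.

Finally, somata cut at the surfaces appear in two adjacent sections. Sampling every 200 µm prevents counting them twice, although extrapolating to totals could overestimate by up to roughly half.

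So we should get a figure close to the true number of detectably labelled cell profiles in the sections analysed, perhaps slightly low. We should report it as the mean per section away from the injection site, since including the dense sections would give a higher mean.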